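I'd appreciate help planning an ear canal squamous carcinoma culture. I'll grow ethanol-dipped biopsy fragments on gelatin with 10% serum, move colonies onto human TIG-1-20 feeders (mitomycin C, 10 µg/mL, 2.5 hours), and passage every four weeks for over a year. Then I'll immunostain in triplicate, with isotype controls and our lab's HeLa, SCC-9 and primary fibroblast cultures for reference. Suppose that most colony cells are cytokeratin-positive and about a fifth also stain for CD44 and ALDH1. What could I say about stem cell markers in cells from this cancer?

The interpretation depends first on which cells remain after a year. Feeder takeover would require TIG-1-20 cells to escape mitomycin arrest and dominate the colonies. These are fibroblasts with a finite lifespan, and they would not form predominantly cytokeratin-positive colonies. Residual feeders can express CD44, however, so scoring should be restricted to cytokeratin-positive cells.

HeLa or SCC-9 contamination deserves more thought, because either could give epithelial staining and express these markers. HeLa would ordinarily overrun a dish well within a four-week passage interval, so persistently slow, feeder-dependent colonies would argue strongly against it. SCC-9 is harder to exclude by appearance, but takeover requires an actual transfer event, and nothing described suggests one. Saving biopsy tissue and early passages allows an STR comparison with feeder-depleted colonies and the reference lines, which should accompany any report of a new line.

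Prolonged culture also selects cells and alters expression. CD44 is common in squamous epithelium, and ALDH1 varies with growth conditions, so the proportion could differ considerably from that in the patient. This limits extrapolation without undermining the staining itself.

The likeliest reading is that the culture contains carcinoma-derived epithelial cells, about a fifth of which express the candidate cancer stem cell markers CD44 and ALDH1 under these conditions. That descriptive statement is reasonable, with origin confirmed by the STR match. It would not show that these cells are stem cells or make up a fifth of the tumour. Staining the original biopsy would address their presence in the patient, while sorting followed by serial sphere formation and limiting-dilution transplantation would test function.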